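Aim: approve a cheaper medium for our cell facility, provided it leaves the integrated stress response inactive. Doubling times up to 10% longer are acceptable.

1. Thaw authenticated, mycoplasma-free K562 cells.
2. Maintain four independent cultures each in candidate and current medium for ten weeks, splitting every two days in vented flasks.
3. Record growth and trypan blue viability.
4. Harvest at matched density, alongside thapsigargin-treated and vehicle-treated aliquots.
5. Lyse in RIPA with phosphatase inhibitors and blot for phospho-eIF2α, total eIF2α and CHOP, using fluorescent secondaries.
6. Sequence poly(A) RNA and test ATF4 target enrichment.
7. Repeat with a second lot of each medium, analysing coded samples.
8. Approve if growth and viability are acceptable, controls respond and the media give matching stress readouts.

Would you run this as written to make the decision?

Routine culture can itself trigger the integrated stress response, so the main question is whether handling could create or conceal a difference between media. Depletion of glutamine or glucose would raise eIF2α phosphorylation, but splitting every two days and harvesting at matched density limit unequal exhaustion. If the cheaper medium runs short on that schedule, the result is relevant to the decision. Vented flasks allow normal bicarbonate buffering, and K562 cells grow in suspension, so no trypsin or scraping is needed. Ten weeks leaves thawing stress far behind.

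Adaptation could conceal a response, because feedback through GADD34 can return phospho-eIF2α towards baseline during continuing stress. CHOP and the ATF4 targets lie downstream of that same feedback, so they might fade too. Whether they fade below detection cannot be worked out from the pathway. Experiments in K562 indicate that they can: a chronic, low-level response may leave all three readouts apparently normal while ATF4 translation stays modestly raised. How often this happens is not well established, but ten weeks in a nearly adequate medium is a plausible setting for it.

Would any planned control expose that failure? Thapsigargin produces a large, acute response, so it shows only that large responses are detectable. Vehicle aliquots test the solvent, and the current medium supplies a baseline read with the same insensitive assays. Four cultures, a second lot and coded samples guard against chance and bias, but would faithfully reproduce a false negative. Even the growth limit allows the slight slowing that can accompany mild activation.

The protocol therefore needs one addition before it can support approval. Carry reporter cells through the ten weeks in both media, with red fluorescence controlled by ATF4's two upstream open reading frames and GFP driven by a separate copy of the same promoter. On four days, measure red/GFP in at least 5,000 cells per sample after 24 hours of vehicle or 500 nM ISRIB, inspecting each colour separately as well. Withhold approval if the candidate gives a reproducible excess that ISRIB reduces, even when the blots and sequencing match.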